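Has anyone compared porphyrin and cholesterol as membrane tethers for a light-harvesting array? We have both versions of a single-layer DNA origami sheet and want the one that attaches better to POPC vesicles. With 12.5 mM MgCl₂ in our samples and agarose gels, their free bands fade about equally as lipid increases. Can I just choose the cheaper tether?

First take magnesium out of the sheets, vesicles, gel and running buffer, and then compare again. It can hold DNA against zwitterionic lipids whichever tether is present, hiding a real difference. Simply salting the incubation may fail because the sodium spreads away in the wells, where magnesium can restore adsorption.

Transfer both versions and a tether-free sheet into 50 mM HEPES, 500 mM NaCl, pH 7.6, with five 400 µL washes on 100 kDa centrifugal filters. Use microscopy to see that they remain folded. Incubate 2–5 nM sheets for about an hour with 0, 10, 25, 50, 250 and 500 µM POPC prepared in the same solution. Separate on 1.5% agarose with magnesium-free 0.5× TAE throughout, at 65 V for 90 minutes in ice water. Compare the fraction of each free band lost relative to its zero-lipid lane.

Success varies from lab to lab, and pure POPC needs verifying, so accept the ranking only if the tether-free sheet is unshifted at 500 µM. Even then, you have measured membrane association, which does not establish insertion.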